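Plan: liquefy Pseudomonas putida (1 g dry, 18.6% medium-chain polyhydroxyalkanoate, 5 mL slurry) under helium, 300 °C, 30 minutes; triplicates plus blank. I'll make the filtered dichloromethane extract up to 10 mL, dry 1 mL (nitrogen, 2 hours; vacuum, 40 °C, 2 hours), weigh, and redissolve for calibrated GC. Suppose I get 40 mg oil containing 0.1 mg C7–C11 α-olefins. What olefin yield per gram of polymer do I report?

Drying to a weighable oil removes volatile products along with the dichloromethane. The C7–C11 α-olefins boil from about 94 °C to 193 °C and evaporate appreciably at room temperature. Two hours under nitrogen and two under vacuum at 40 °C will strip essentially all of the lightest and probably most of the rest from such a small residue. Calibrating the GC does not correct for that loss.

The arithmetic gives 0.1 mg × 10 = 1 mg of olefins from 0.186 g of polymer, or 5.4 mg/g. This is only what survived drying, and the true yield could be many times higher. The 400 mg of total oil likewise excludes volatiles.

I should not report 5.4 mg/g as the yield. Instead, I will cool the reactor before opening it, add an internal standard, and run GC on an unevaporated aliquot, checking recovery with an olefin spike. The yield is the olefin mass in the full 10 mL divided by 0.186 g, with a separate aliquot dried for oil weight.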